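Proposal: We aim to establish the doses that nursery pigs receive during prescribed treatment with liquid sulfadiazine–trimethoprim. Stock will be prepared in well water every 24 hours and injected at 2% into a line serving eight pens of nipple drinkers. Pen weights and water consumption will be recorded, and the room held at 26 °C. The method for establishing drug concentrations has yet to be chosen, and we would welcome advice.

Review: Two substances must both stay in a fiftyfold aqueous concentrate for a day and then pass along a pipe. Under such conditions a mixture can lose its less soluble member, so the proportions at the outlet may differ from those on the bottle.

In lamb drinking systems, trimethoprim can arrive at around a twentieth of target while its partner, sulfadimethoxine, arrives almost intact. Precipitation is suspected, although fresh stock can look normal. Your product and water differ, so this is only grounds for checking. If the same occurs, however, scaling from a sulfadiazine assay would greatly overstate the trimethoprim dose.

Choose a method that quantifies both drugs, and collect from the nipples themselves. Begin by holding stock in your well water at 26 °C for 24 hours, assaying it at intervals. During treatment, sample the stock and the near, middle and far drinkers before renewal and about 1, 4, 8 and 12 hours later. If the ratio survives, both drugs should reach similar fractions of their targets. Work out each dose from that drug's own concentrations and the litres drunk per kilogram.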